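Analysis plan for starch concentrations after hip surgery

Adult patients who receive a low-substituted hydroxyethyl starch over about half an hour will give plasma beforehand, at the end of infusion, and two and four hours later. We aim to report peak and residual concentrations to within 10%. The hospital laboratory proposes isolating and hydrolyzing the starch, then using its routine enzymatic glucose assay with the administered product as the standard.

The primary measurement will be total glucose at all time points. Enzymatic detection misses substituted glucose, and in pigs it can read about a fifth lower as soon as infusion ends, probably because the circulating starch has already changed. The size and timing of any gap in humans are not established. We will therefore apply no pig-derived correction and will not use the first post-infusion sample as an agreement control or scaling point.

Each 0.5 ml of hydrolysate will be boiled for 20 minutes with 5 ml of 0.6 M o-toluidine in acetic acid, cooled, and read at 405 nm against product standards. Its expected advantage rests on the chemistry, which also detects substituted glucose.

Both assays will be run on baseline, end-of-infusion and final samples from a few patients, and on cold plasma spikes spanning those concentrations. Discordant spikes or high blanks will prompt work on calibration or interference. Discordance confined to post-infusion samples will exclude the routine assay. We will report total glucose unless agreement meets our tolerance throughout.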